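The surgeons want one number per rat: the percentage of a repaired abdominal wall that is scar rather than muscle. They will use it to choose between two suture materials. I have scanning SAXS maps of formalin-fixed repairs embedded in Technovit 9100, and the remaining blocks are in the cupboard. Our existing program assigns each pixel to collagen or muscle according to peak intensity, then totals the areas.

Those percentages could make both sutures look scar-free. This resin can abolish collagen peaks despite collagen's toughness, while muscle peaks persist at around 1.4 times native q.

I will identify muscle with two broad Gaussians plus background, starting near 0.25 and 0.43 nm⁻¹ and refining on equatorial sums. Unless summed meridional profiles show orders at q = 2πn/D, with D about 64–67 nm, scar area must come from stained sections. Evidence for this behaviour is sparse, so I will check an unembedded rat sample before ranking the sutures.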